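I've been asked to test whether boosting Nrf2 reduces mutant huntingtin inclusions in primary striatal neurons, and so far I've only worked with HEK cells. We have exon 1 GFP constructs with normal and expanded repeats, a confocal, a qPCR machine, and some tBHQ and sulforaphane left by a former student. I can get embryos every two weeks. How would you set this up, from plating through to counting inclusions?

I'd transfect sparsely, treat the next day, and score the percentage of GFP-positive neurons with inclusions. Spend your first prep on culture health and dosing, as neurons are much less forgiving than HEKs.

- Dissect E15 to E16 mouse striata (E18 for rat), digest with papain, and plate about 150,000 cells per poly-D-lysine coverslip in 24-well plates. Use Neurobasal with B27 and GlutaMAX, half-changing twice weekly.
- Try 0.5 to 5 µM sulforaphane, 2 to 20 µM tBHQ and 5 to 250 nM CDDO-TFEA, keeping DMSO at 0.1%. Buy fresh sulforaphane, since it degrades. I'd favour CDDO-TFEA, as tBHQ's own oxidative stress may cancel any benefit. At doses giving equal Nqo1 and Hmox1 induction by qPCR in astrocytes, choose one that neither kills neurons nor raises their stress gene Jun.
- Transfect both constructs separately around DIV5, using 0.5 µg DNA, including some mCherry, and 1 µl Lipofectamine 2000 per well. Return saved conditioned medium afterwards, and expect only a few percent transfected.
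- Fix 48 and 96 hours after transfection and stain for MAP2 and nuclei.
- Score 100 neurons per condition blind, from z-stacks, across at least three preps. Pick cells by mCherry, since inclusions draw the eye. Normal repeats should stay diffuse.

Record survival and GFP brightness too, because killing cells or lowering expression also reduces inclusions.

These drugs activate Nrf2 mainly in astrocytes, so skip AraC except in neuron-only qPCR wells. Cortical neurons need Nrf2 de-repressed first (1 µM trichostatin A for 8 hours, then activator for 24). That may not carry over to striatal neurons or huntingtin, so try it alongside each drug alone and check neuronal Nqo1. If induction is weak, or you want a specifically neuronal answer, co-transfect Nrf2 against empty vector. If too few cells transfect, switch to lentivirus.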